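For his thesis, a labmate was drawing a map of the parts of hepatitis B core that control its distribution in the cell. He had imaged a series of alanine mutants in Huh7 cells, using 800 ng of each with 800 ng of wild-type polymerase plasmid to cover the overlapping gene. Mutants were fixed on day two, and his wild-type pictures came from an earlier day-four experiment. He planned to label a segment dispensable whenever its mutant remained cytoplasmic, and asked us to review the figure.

The images cannot yet support the word "dispensable". Polymerase added at equal mass tends to hold core outside the nucleus. A strong phenotype may survive that, while a segment with a smaller contribution could vanish from his map.

He should keep 800 ng of core plasmid and cut polymerase to less than one-fifth of that, meaning below 160 ng. A first try would be 100 ng, alongside 50 ng and none, with empty vector making up the difference. Those extra wells matter because the size of the bias is unknown and the limit is not sharp.

His old control could produce the opposite mistake. Wild-type core can be nuclear early and become cytoplasmic as it builds up, so a day-two mutant may differ from day-four wild type through timing alone. He needs a fresh baseline over several doses and days, followed by comparisons matched for dose, day and antibody. A Western blot should show comparable expression.

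He can then redraw the map from shifts that agree in direction with and without polymerase.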